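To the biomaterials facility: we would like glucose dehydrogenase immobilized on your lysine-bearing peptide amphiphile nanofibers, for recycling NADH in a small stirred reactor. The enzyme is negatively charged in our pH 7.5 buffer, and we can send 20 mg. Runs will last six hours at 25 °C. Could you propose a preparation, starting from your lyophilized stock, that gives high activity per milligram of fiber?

Thank you for the details. Our stock passes through a dissolved state on its way to becoming fiber, and some remains dissolved afterwards. With any support made this way, compatibility is really two questions, because free subunits can reach and bind a protein in ways that packed subunits cannot.

Certain cationic peptides, for instance, inhibit the enzyme RubisCO as monomers, although it binds their finished structures and stays active. Stored powder that has partly assembled can even outperform fresh. We don't know whether your dehydrogenase is similarly sensitive. If it is, growing fibers around it would give a weak catalyst, and you might abandon a perfectly good support.

We would therefore assay it alone, with freshly dissolved peptide and with isolated fibers, at matched peptide concentrations. A loss confined to the fresh solution would implicate the monomer.

Unless the monomer proves harmless, we propose to keep your enzyme out until the fibers are finished and cleaned. We will dissolve the peptide at 2.5–5 mM in your buffer, sonicate briefly and allow three days at room temperature. An hour at about 400,000 g and 4 °C should collect the fibers, letting us discard the residual monomer. We will then resuspend them in fresh buffer, add a range of enzyme concentrations for 16–20 hours at 4 °C, and pellet and resuspend them again for assay.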